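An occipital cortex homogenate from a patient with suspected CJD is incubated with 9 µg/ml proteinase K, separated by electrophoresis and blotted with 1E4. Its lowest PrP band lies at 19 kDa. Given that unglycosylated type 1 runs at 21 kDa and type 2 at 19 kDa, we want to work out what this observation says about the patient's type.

Begin with what makes a band. At enzyme dose d, a fragment's signal is roughly S(d) = a × N(d), where N is the amount present and a is the antibody's detection efficiency. The lower band dominates whenever a₁₉ × N₁₉(d) exceeds a₂₁ × N₂₁(d).

A short, fragile fragment that 1E4 detects especially well could thus dominate at low d and vanish at high d. This mechanism is unproven, but would explain why type 1 can read 19 kDa at 5–10 µg/ml and 21 kDa above 25 µg/ml. Protease-sensitive abnormal PrP can also give the lower band. Since several states yield our observation, it determines no type.

Those states differ in what survives, so we must vary d. Digest equal portions at 0, 5, 10, 25, 50 and 100 µg/ml for an hour at 37 °C, and detect with 1E4 and 3F4. The thresholds rest on little evidence, so accept only doses giving 21 kDa, 19 kDa and nothing in type 1, type 2 and non-CJD controls.

There, 21 kDa supports type 1, 19 kDa with both antibodies supports type 2, and both bands suggest a mixture. If nothing remains, leave the case untyped and investigate protease-sensitive PrP^Sc.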